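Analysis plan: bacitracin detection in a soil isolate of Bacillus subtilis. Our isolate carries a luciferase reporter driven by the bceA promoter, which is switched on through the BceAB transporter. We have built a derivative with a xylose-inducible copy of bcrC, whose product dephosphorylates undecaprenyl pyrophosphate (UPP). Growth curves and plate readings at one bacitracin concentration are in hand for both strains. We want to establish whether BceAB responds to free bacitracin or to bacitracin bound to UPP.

The deciding analysis will be whether changing UPP shifts the half-maximal dose (EC50) for bacitracin while sparing drugs with other targets. At low occupancy, complex concentration is about [drug][UPP]/Kd, so more UPP should mean that less drug is needed. Our existing readings cannot show this. Excess BcrC can halve reporter output nonspecifically, even with normal growth and viability.

1. We will add a bcrC deletion, because accumulating UPP may give a clearer answer than depleting it. Any available pathway model will be used to check that neighboring intermediates should be spared.

2. Each strain will receive a full subinhibitory dose series, reaching the plateau where possible. Drug-free wells will show whether UPP alone triggers signaling. We will read luminescence per OD at an early steady state, around 30 minutes.

3. After comparing raw plateaus, we will scale each strain from its own minimum to its own maximum and fit y = 100/(1 + (EC50/dose)^h), where h is the slope. An extra sum-of-squares F test will compare shared and separate EC50 fits.

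4. We will repeat this with mersacidin, which activates BceAB through lipid II, and with nisin on a PsdAB reporter. Inactive BcrC cannot replace these controls, since catalysis itself may disturb the pathway.

5. We will complement the deletion and confirm any shift with bceAB under an independent promoter, because the transporter regulates its own production.

A bacitracin-specific shift with unchanged curve shape will support UPP dependence, without proving direct binding. Lower plateaus with overlapping scaled curves and similarly weakened controls will indicate a general effect. Reduced signal alone will be reported as inconclusive.

This approach rests on one organism with modeled UPP pools, and other laboratories' results are mixed. Whoever runs the plan should first check that any shift reproduces in independent clones of our isolate.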